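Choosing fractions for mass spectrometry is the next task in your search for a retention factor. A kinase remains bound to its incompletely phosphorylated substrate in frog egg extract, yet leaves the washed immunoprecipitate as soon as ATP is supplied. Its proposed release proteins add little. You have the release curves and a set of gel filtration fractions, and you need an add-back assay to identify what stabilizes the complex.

The usual move is to add fractions back until stability returns, but this assumes that washing removed a protein. It may have removed ADP, allowing ATP to bypass a slow, regulated nucleotide exchange. First incubate the beads with 10 µM ADP and 10 mM MgCl₂. Without rewashing, add 100 µM ATP with or without the release proteins, alongside unloaded controls. Titrate the ADP-to-ATP ratio, matching it between preloaded tubes. If release now requires those proteins, there may be no retention factor to find. If nothing changes, screen the fractions.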